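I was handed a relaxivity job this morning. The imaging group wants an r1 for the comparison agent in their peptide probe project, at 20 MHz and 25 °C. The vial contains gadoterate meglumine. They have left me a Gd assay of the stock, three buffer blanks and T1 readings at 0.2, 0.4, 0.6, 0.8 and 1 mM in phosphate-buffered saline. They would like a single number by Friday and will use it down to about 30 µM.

I should fit 1/T1 against concentration in the ordinary way and give them the slope. The readings I have are enough.

I did pause over using a fivefold range to describe a much weaker solution. That can go wrong when a chelate is attached to a peptide, because the conjugates may associate as concentration rises, tumble more slowly and gain relaxivity. For such a compound I would cover about two decades and calculate r1 at each level before trusting one number.

But this vial is gadoterate, a small, very hydrophilic chelate with no peptide attached. It does not meaningfully associate in plain buffer at these concentrations, so it will tumble at the same rate at 30 µM as at 1 mM. Extra dilute samples would mostly add noisy points.

I will convert T1 to seconds, use the assayed concentrations and fit 1/T1 = 1/T1(buffer) + r1 × c. After the usual look at the residuals and the intercept, I will send r1 in mM⁻¹ s⁻¹ with its uncertainty, noting the field, temperature and buffer.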